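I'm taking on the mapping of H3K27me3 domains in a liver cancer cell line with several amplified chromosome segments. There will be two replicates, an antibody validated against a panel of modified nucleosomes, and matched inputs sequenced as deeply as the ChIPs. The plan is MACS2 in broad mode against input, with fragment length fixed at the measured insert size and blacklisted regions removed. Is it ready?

Cross-reaction with other methyl marks is the familiar worry, and the nucleosome panel answers it.

I pause over having a second sample define the background, since an underestimate there can promote noise to signal. With narrow transcription factor peaks, that's probably why input can add masses of weak calls, and a no-control run makes a useful comparison.

That comparison works because the neighborhood of a narrow peak is mostly background. H3K27me3 spreads over tens of kilobases or more, so the ChIP's surrounding 10 kb is often real signal. Using it as background would erase true domains, and finding more with input would be no sign of trouble. I also need the input to distinguish extra DNA copies from enrichment. These are the conditions that call for a good input, so I'll run the plan as written.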